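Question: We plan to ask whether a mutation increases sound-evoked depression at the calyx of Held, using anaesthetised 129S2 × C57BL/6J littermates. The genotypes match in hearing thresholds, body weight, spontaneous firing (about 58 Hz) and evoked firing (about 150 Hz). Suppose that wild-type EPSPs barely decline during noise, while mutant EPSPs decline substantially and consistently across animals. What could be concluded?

Model answer: Unequal hearing is the obvious objection, but the thresholds match. More interesting is that the baseline already includes the input being tested, which ordinarily shrinks the response to any more of it. In these hybrids, rapid spontaneous firing probably depresses the calyx in advance, so sound adds little and genotype differences can disappear.

That would undermine a finding of no difference. To manufacture a difference, however, background firing would have to be unequal, with wild types firing faster. Here both genotypes receive the same drive, before and during sound. Tonic depression may well be present, but the synapses are responding differently to identical activity.

Conclude that the mutation increases sound-evoked depression under these conditions, and report the usual ratios to pre-sound baseline.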